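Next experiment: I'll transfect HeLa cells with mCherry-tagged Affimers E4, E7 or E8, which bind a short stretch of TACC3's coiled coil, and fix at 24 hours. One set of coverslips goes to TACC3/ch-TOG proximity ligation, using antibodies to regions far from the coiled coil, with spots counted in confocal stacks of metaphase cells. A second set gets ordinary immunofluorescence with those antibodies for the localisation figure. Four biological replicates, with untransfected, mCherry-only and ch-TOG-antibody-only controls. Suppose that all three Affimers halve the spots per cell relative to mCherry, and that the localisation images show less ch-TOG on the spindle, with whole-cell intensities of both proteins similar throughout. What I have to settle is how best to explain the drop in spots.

Proximity ligation spots depend on how much of each protein is present, whether the antibodies can reach it, and how often the two lie close together. Protein loss could halve the count, but it would require a substantial fall in at least one partner, probably approaching twofold. The same antibodies give similar whole-cell intensities, so that explanation does not hold. Epitope masking is also unlikely, because the antibodies bind far from the Affimer site and ordinary staining is undiminished.

The remaining question is whether moving ch-TOG off the spindle lowers incidental proximity, since the assay detects neighbours within a few tens of nanometres as well as bound partners. This could contribute to the size of the drop. However, TACC3 binding helps recruit ch-TOG to spindle microtubules, so redistribution is itself an expected result of breaking the interaction. Retained spindle TACC3 in the existing images would confirm that the whole complex has not simply been displaced.

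The best explanation is that the Affimers disrupt TACC3–ch-TOG association, leaving both proteins present but less ch-TOG recruited to the spindle. Agreement among all three Affimers strengthens that reading. The result should be reported as a halving of proximity signal, which need not mean exactly half as many complexes.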